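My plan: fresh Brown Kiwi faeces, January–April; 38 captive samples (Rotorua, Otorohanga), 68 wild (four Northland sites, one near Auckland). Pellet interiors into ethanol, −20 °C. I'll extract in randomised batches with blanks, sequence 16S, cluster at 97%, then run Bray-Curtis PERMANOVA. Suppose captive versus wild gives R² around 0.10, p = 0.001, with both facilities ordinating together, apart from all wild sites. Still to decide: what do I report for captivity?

Your signal starts with the microbes a kiwi acquires from food and soil, filtered by its gut. Location could enter here, because both facilities are in the central North Island and all the wild sites are farther north. For proximity alone to produce your pattern, though, two facilities roughly 100 km apart would have to share a regional community that distinguishes them from every wild site, from Northland to Auckland. There is little reason for that distance to homogenise gut bacteria, whereas prepared diets, enclosures and husbandry act on them directly. Geography remains confounded with captivity, but is the weaker explanation. You can gauge it by checking whether dissimilarity rises much with distance among the wild sites.

After deposition, a dropping can gain soil organisms or become overgrown, which would matter if wild samples were consistently older. Fresh material and pellet interiors limit both problems. Ethanol storage, extraction and PCR each underrepresent some taxa, but both groups share those losses, and randomised batches with blanks make a laboratory split unlikely. Clustering at 97% merges close relatives, which is more likely to hide differences than create them.

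Finally, PERMANOVA treats the 106 samples as independent, although they come from seven sites. The p-value therefore overstates the evidence about facilities in general: there are only 21 ways to label two of seven sites as captive. Still, both facilities falling together and apart from all five wild sites shows that one unusual location isn't driving the result.

I would report that captivity is associated with a distinct faecal bacterial composition, consistent across both facilities and accounting for about 10% of Bray-Curtis variation (sample-level PERMANOVA, p = 0.001). Show the ordination labelled by site, note that the facilities lie south of the wild sites, and offer diet and husbandry as likely causes that you did not test directly.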